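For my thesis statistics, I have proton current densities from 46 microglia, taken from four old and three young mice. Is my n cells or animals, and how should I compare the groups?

Your n is animals, four old and three young. Age is a property of the mouse, and cells from one mouse are not independent, so treating them as 46 replicates would overstate your certainty.

1. Calculate pA/pF for each cell at the same voltage and pH gradient. Take logs if the spread grows with the mean.
2. Average the cells within each mouse, giving seven values.
3. Compare the groups with Welch's t test, and report the difference (or fold change, if logged) with its 95% confidence interval.
4. Plot every cell as a small point coloured by mouse, overlay the mouse means, and give both counts in the legend.

A mixed model, with age as a fixed effect and mouse as a random intercept, is better if cell counts are very uneven or you need cell-level covariates. Use Kenward-Roger or Satterthwaite degrees of freedom, because large-sample tests are too generous with seven mice. Choose your method before looking at the p values.

Avoid the Mann-Whitney test here: with four versus three, its smallest possible two-sided p is 0.057, even with perfect separation.

Only a large effect will be detectable, so a nonsignificant result will not show that age makes no difference. If you can collect more data, two or three extra mice per group will help far more than extra cells per mouse.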